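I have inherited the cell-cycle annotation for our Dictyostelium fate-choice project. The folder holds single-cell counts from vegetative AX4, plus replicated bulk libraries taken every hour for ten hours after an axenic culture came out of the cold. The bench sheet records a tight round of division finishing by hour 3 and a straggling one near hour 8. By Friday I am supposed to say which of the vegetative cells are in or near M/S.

My instinct is to use the tight round, but I need samples that resemble undisturbed M/S cells, and good synchrony does not guarantee that. Hour 1 can look mitotic by annotation while missing most normal markers, possibly because of the cold. Hour 3 is already growth. Since transcripts run ahead of division, the quiet-looking hours 5–7 are where M/S expression should be. Using those as my baseline could flip every label.

So I will test 5–7 against 3, omit 0–2, and take significantly increased genes that also peak within 5–7.

Those hours are not firmly established, so first I need to check them. I will assign variable genes to their peak hours, cluster the vegetative cells on their own, and run hypergeometric tests of markers against hours, using only genes both datasets measured. Cytokinesis-cluster markers should land in my window and translation-cluster markers in my reference. Otherwise, I move the windows.

A list full of ribosomal genes would be a warning. On Friday I will call high scorers "late G2/M/S," pending a PCNA reporter check.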